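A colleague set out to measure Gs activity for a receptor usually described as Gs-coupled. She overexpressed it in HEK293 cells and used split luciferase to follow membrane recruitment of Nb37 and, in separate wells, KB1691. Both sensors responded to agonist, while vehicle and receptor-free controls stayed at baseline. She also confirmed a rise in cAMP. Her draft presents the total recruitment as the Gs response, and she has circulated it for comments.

**Repeat the measurement after a 30-minute pretreatment with 1 µM YM-254890, keeping this Gq/11 inhibitor on the cells to the end.** Both sensors also respond to Gq/11 activation, so their agreement does not establish specificity. If the receptor couples to both families, the draft overstates Gs. The negative controls show only that the signal needs receptor and agonist, and cAMP cannot show what else the sensors report.

For the repeat, cells should be washed and lifted about 24 hours after transfection, then centrifuged for 3 minutes at 500 × g. Resuspend them with 5 µM coelenterazine-h in 135 mM NaCl, 5 mM KCl, 1.8 mM CaCl₂, 0.4 mM MgCl₂ and 20 mM HEPES at pH 7.4. Make two equal portions, one with inhibitor and one with matched 0.1% DMSO. Transfer 100 µL aliquots to a white plate for the pretreatment at 37°C. Measure at half-minute intervals for 5 minutes, add agonist or vehicle within each portion, and measure for another 30 minutes.

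Normalize luminescence, L, to the well's mean starting value, L₀. For each portion, ΔLum = mean(L/L₀, agonist) − mean(L/L₀, vehicle). The revised draft should present ΔLum(inhibitor) as Gs and ΔLum(DMSO) − ΔLum(inhibitor) as estimated Gq/11. Inspect the kinetics before integrating, because the Gq/11 signal at the plasma membrane comes early and fades quickly. Each receptor and compartment needs its own comparison, and the inhibitor can be omitted wherever the traces coincide.

As checks, the drug should erase any response left in Gαs/Gαolf double knockouts and change nothing in Gαq/Gα11 double knockouts.

Support for this approach is limited to overexpressed VIPR1 and A2B in HEK293 cells at high agonist doses, so her own paired traces must decide. She should call any lost signal "Gq/11-dependent", since direct sensor binding is unproven and crosstalk may blur the subtraction.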